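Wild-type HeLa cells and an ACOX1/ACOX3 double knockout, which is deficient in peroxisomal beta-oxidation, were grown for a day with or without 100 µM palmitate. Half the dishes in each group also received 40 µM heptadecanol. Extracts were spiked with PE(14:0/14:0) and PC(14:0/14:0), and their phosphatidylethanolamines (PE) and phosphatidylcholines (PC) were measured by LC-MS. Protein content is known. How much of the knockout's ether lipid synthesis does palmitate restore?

A peak's size depends on lipid content, cell mass and analytical response. Define abundance, in arbitrary units, as (marker area / same-class standard area) × standard amount / mg protein. Some signal exists without heptadecanol, so synthesis equals labeled abundance minus matched unlabeled abundance.

New ether lipid ends up largely in two pools. Call their signals E for PE and C for PC. In the knockout, palmitate should multiply E by some factor k, bringing it near normal, while C stays put. The total then changes by

(kE + C) / (E + C),

which is less than k whenever k exceeds one and C is positive. C alone shows no recovery.

In wild type, palmitate cuts C substantially and E slightly, possibly because palmitoyl diacyl PC displaces other PC. The summed reference therefore sinks, closing the gap for a reason unrelated to rescue.

It follows that you should estimate k from PE(O-39:7) alone, as knockout synthesis with palmitate divided by that without. Compare the recovered level with both wild-type conditions, and list PC(O-37:4) separately. Evidence for this behavior is narrow, so verify that other labeled ether PE species follow.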